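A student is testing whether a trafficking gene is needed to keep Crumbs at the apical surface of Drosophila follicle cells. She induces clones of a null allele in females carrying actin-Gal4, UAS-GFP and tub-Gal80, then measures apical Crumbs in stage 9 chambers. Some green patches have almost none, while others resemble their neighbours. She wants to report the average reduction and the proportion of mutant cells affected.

Start with the two routes to a green cell. A homozygous mutant has lost Gal80 and expresses GFP as intended. From stage 6, a non-mutant can also express it, probably because actin-Gal4 exceeds what Gal80 can repress. Averaging all green cells mixes these populations.

Let m be the mutant fraction of all follicle cells, and L the probability that a non-mutant is green. If every mutant is green, the total green fraction is

G = m + (1 − m)L.

Rearranging gives m = (G − L)/(1 − L). The non-mutant share of green cells is then f = 1 − m/G.

Those cells contribute no defect, so a true reduction D appears as (1 − f)D. Suppose G were 0.4 and L were 0.2. Then m would be 0.25, and a defect present in every mutant would appear in only about 60% of green cells.

To obtain L, she should count green cells at stage 9 in matched flies lacking FLP, keeping temperature, staining and imaging identical. This matters because the leak has been described only qualitatively. The calculation is a rough guide that assumes equal leakage in both groups.

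It also cannot identify which cells are mutant. For that she must score before stage 6 or, to answer her stage 9 question, mark clones independently of Gal4, for example by loss of ubiquitin-driven nuclear GFP.

Dark cells likewise have two origins, recombination and injury. Pipetting can remove both nuclear GFP and Crumbs from healthy-looking patches, imitating exactly her expected result. She should therefore separate ovarioles with needles and pipette only fixed tissue, using 1000 µl tips. She should look for twin spots, discard patches with condensed DNA and diffuse nuclear signals, and examine identically treated ovaries that cannot produce clones.

Finally, she should compare stage 9 penetrance between the marking systems. Unaffected mutants warrant a biological explanation if they survive the change of marker.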